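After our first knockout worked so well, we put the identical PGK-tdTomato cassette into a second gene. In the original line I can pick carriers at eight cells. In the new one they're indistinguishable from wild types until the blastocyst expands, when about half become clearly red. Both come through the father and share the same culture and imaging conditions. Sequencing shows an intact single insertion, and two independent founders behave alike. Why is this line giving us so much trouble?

Most likely the cassette is following the timing of its new host gene. Although PGK is called constitutive, in early embryos it can stay weak until the surrounding gene is strongly transcribed, so your first gene probably comes on by eight cells and the second in the blastocyst. A paternal allele brings no stored tdTomato, so you have to wait for the embryo to make it. Two matching founders with intact insertions point to the site, and half turning red suggests normal transmission.

First look up both genes in preimplantation RNA-seq data, ignoring maternal RNA and trace expression. A later rise in the second gene would fit, though the link may not hold at every locus.

Also check the gene's chromosome and imprinting status. If it is X-linked, the paternal X is progressively silenced during cleavage and reactivated in the inner cell mass of the late blastocyst. Your red embryos would all be female, with signal probably strongest in the inner cell mass. An autosomal imprinted region could also suppress the paternal copy. In either case, maternal transmission may help, although red protein from the egg can make noncarriers glow early on.

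The other possibility is that expression starts on time but is too weak to see until protein accumulates. A more sensitive camera or longer exposure might then recover your early sorting.

To tell these apart, culture 20 to 30 embryos individually, image every 12 hours from eight cells alongside the original line and wild types, then genotype and sex them by PCR. A faint early signal confined to carriers means low expression, while none at all favours late onset. RT-qPCR for tdTomato and the host genes on eight-cell and blastocyst pools from both lines, with a no-RT control, can confirm this and show whether reporter and host rise together.

For routine work, I would sort expanded blastocysts and transfer them into 2.5 dpc recipients, once PCR confirms that red means carrier. If you need carriers at eight cells, biopsy a blastomere for PCR, or use homozygous fathers if they are viable and fertile. I would only rebuild with a stronger promoter such as CAG if early live sorting is essential, since it too can be affected by the locus.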